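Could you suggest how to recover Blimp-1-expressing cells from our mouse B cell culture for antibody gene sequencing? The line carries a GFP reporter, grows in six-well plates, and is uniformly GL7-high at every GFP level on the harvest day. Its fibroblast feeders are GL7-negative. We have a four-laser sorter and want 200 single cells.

The routine choice would make one surface marker compulsory. That distorts a sample whenever some of the wanted cells lack the marker, since they all disappear before being examined.

It happens in immunized spleen, where germinal center cells appear to lose GL7 as Blimp-1 rises. There, one must recover the mutated, reporter-bright cells from the GL7-low region while rejecting their mostly germline dim neighbors.

Your line, however, is GL7-high even at its brightest GFP, so the gate has no wanted cells to exclude. Use the ordinary approach. Gate live singlets, select GL7-high cells to leave the feeders behind, and deposit 200 GFP-positive cells individually into lysis buffer for PCR.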